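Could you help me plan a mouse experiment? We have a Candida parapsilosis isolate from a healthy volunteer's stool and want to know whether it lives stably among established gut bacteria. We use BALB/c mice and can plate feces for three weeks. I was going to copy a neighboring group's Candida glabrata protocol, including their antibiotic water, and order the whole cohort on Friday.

Start with a few cages on chow and plain water, because antibiotics would disturb those established bacteria. Untreated C57BL/6J mice can carry C. glabrata for three weeks at roughly 10³ CFU/g of cecum after one 10⁸-cell gavage. However, that rests on one facility, with unexplained rapid clearance elsewhere, and your species and mice need their own test.

Plate undiluted feces throughout and cecum on day 21, detecting 200 CFU/g or less. Scale up if most mice plateau and remain positive while saline controls stay negative. Otherwise verify viability and sensitivity, and be ready to accept clearance.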